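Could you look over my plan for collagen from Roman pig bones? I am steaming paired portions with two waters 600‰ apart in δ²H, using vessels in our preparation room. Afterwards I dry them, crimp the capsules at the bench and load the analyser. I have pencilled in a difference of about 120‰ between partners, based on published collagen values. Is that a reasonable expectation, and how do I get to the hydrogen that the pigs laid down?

Hastily lowering your forecast to 6% exchange would apply a figure from the wrong technique. That expectation belongs to collagen equilibrated online, under vacuum at 60°C for two hours, and never re-exposed to air. You steam offline and crimp at the bench, so the conventional 17–25% is a reasonable guide. Keep your 120‰ forecast.

Results differ among laboratories, so verify each sample using f = partner difference/(600α), stating your fractionation factor α. Then correct as usual with δnon-exchangeable = (δtotal − fδex)/(1 − f), where δex = α(δwater + 1000) − 1000.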